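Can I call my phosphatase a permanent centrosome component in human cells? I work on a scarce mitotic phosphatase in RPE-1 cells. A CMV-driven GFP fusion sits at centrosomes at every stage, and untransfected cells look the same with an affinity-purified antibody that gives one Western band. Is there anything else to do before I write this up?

Film an endogenous mNeonGreen knock-in before calling it permanent. Confirm correct insertion and normal division, add a red tubulin marker, and record when centrosomal signal comes and goes. Should it be faint, switch to tandem mNeonGreen, keeping the native promoter.

Your two results could both be wrong. CMV-driven excess can make a brief visitor look resident, and even a purified antibody might bind a permanent, comigrating coiled-coil protein. Evidence for that second explanation is limited, so test it on depleted cells. Describe stages without knock-in signal as "not detectable," since faint pools can escape imaging.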